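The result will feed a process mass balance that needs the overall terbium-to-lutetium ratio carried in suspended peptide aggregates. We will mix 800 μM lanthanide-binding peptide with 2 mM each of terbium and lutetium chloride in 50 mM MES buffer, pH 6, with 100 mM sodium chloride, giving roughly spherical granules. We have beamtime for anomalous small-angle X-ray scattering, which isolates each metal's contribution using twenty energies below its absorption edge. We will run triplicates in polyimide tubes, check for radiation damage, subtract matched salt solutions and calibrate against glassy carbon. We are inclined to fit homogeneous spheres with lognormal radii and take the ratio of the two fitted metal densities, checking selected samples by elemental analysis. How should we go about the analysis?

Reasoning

Your mass balance needs only the total of each metal in the granules, so the first question is whether assuming a uniform interior could distort those totals. Terbium and lutetium differ in size and binding affinity, and one could be enriched near the surface. At low angles, however, each metal's resonant amplitude is proportional to its excess number of atoms in the particle, wherever they sit. Layering mainly changes the curve at higher angles. With a shared size distribution, particle volume and number also cancel in the ratio. Very large granules would weaken this argument by pushing the low-angle region out of reach, but your elemental analysis would expose a resulting bias.

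Next comes cross-talk between the metals. Their L3 edges lie near 7.51 and 9.24 keV, and terbium's highest L edge is near 8.71 keV. Close below either L3 edge, the target metal's scattering factor changes by several electrons while the other's changes comparatively little. Terbium will fluoresce during the lutetium scan, but that adds an essentially flat background, distinguishable from the granules' steeply falling signal.

Dissolved metal could also matter, since uptake leaves the liquid poorer than your matched blank. If each peptide captures one or two ions, the mismatch is at most 0.8 to 1.6 mM. Inside a condensed peptide granule, the metal concentration should be hundreds of millimolar, so the contrast error is around a percent or less. Hydroxide precipitation is unlikely at pH 6 and these concentrations, and MES binds lanthanides only weakly. Your damage checks cover changes caused by the beam.

I am fairly confident that the simple model is adequate for this purpose, so go ahead as planned. Fit homogeneous spheres with one lognormal size distribution across the energies for each sample, take the ratio of the two metal densities, and report it with the triplicate spread and the elemental comparison.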